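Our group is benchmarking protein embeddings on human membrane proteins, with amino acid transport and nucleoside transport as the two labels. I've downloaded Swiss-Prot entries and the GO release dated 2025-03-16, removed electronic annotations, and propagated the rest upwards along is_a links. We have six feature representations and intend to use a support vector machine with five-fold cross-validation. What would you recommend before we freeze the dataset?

Rebuild the amino acid class without GO:0004970 and its descendants, and review the other contributing terms in both classes. That branch describes glutamate-gated channels, which carry inorganic ions, but your release makes it a descendant of amino acid transmembrane transporter activity (GO:0015171). Dropping electronic annotations cannot help, because the error is in the hierarchy.

Humans have 18 ionotropic glutamate receptor genes, so they could plausibly make up a tenth to a fifth of the class. That is only an estimate, and counting them in your table will settle it.

1. Return to the unpropagated annotations. Your current table may already attach the root term to the receptors. Lay out both roots and their is_a descendants with each definition and its directly annotated proteins.
2. Judge every term that has proteins by whether the named substrate travels through the membrane. Binding or gating is insufficient. Follow any doubtful term up to its root to identify the link responsible.
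3. Define the permitted terms as each full tree minus its misplaced branches. A tree whose contributing terms all pass needs no cutting.
4. Relabel using direct matches to those terms, preserving proteins that have independent, legitimate transport annotations.
5. Summarize each class by family, domain and additional functions, and investigate unexpected clusters. Confirm that GRIA, GRIK, GRIN and GRID members are out and that established SLC7 and SLC38 carriers are still in.
6. Screen for leftovers by running an Isolation Forest on each representation, after standardizing it and keeping enough principal components for 95% of the variance. Review proteins flagged in at least three of the six. A flag proves nothing alone, and this many related receptors could escape the screen together.

Then freeze the labels and run the benchmark, limiting any purely statistical exclusions to the training portion of each fold. High accuracy would not vindicate the old labels, since embeddings may readily recognize a consistently mislabelled family.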